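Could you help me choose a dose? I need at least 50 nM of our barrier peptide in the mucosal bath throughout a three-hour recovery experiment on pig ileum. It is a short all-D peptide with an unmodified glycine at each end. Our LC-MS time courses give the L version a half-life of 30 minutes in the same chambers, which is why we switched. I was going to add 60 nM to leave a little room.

Start nearer 400 nM. Glycine has no D form, so brush-border peptidases can still trim those ends despite neighboring D-residues. Provisionally double the L half-life to 60 minutes. The fraction left is 2^(−180/60), or one eighth, so 60 nM would finish below 8 nM.

Evidence for doubling is thin and results differ between labs, so first measure the parent at 0, 20, 40, 80 and 120 minutes and adjust the dose. Follow fragments missing either or both glycines, because the main product may differ from the L version's.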